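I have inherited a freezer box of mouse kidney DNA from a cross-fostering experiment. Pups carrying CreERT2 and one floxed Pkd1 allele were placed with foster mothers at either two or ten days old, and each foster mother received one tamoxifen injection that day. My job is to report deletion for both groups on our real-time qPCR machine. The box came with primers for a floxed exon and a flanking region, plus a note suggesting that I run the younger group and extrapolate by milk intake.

A quick extrapolation could put the older group's measured deletion ten times too high. Fostering still delivers the drug through milk, and deletion by that route can sink from tens of percent to around one percent in little over a week. The reason is unknown and the late figure is shaky, so I must measure both groups.

The supplied primers give an exon/flank ratio R. With the wild-type ratio R0, percent deletion is 200 × (1 − R/R0). However, 1% deletion lowers R by half a percent, less than a hundredth of a cycle, which my qPCR cannot resolve. Excised circles could also keep supplying exon template, hiding deletion in either group.

I will therefore order an assay spanning the recombined junction and use it at both ages. To calibrate it, I will dilute a known amount of recombined allele into unrecombined DNA, going well below 1%, and run uninduced kidney alongside. If the older samples are too faint to quantify, I will send them for digital PCR and request at least 100 junction positives each.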